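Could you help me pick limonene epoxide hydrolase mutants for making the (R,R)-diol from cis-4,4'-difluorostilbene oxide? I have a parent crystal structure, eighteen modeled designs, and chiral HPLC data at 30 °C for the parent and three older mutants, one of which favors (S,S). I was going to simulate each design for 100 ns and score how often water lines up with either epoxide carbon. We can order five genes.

Spend that computer time on the two ring-opening transition states. Both your carbons carry aryl groups, and for such substrates near-attack counts pick the major enantiomer about as well as a coin. Simulated water stops around 2.8 Å from carbon, while the deciding clashes and ring alignment apparently emerge near 2.4 Å. Longer runs cannot supply them.

Begin with your four measured enzymes. Build clusters of 300–350 atoms including epoxide, water, catalytic residues and pocket lining, with mechanistic protonation, hydrogen caps and selected edge atoms fixed. Optimize the bound reactant and attack at each carbon using B3LYP-D3(BJ)/6-31G(d,p), trying alternative poses. Obtain frequencies, zero-point energies and SMD solvation (dielectric 4) at that level, and add both corrections to 6-311+G(2d,2p) energies.

Subtract the (R,R) transition-state energy from the (S,S) one to get ΔΔE. Then ee ≈ tanh(ΔΔE/2RT), where 2RT is 5.04 kJ/mol.

Proceed only if the known reversal comes out correctly, as this approach has little validation. Order the five designs with the largest positive gaps and reasonable barriers, treating differences within your calibration error as ties.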